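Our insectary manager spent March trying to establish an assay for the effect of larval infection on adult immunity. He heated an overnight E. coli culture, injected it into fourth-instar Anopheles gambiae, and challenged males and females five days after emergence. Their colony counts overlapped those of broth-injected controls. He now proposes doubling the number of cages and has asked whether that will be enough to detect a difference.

The bacteria were dead before they entered animals that still had to pupate. Such an inoculum can do as little as a sterile wound, so extra cages are unlikely to help. Live E. coli or undegradable beads can reduce adult loads by well over half, apparently because they remain through metamorphosis.

He should switch to fresh, live, tetracycline-sensitive E. coli at an OD600 near 5, delivering 69 nL into the mesothorax of early fourth instars and confirming about 34,000 colony-forming units by plating. The spare cages should hold untreated, LB, heat-killed and bead groups, the last receiving 1 µm carboxylate-modified microspheres at 0.2% solids in PBS. These comparisons matter because the persistence explanation rests on little evidence.

A tetracycline-resistant challenge, plated on tetracycline after 24 hours, will exclude carryover. He needs three or more independent trials with at least ten adults per treatment and sex, analyzed for treatment, sex and their interaction. If unchallenged adults retain bacteria or have extra hemocytes, he should describe any protection as transstadial immune activation.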